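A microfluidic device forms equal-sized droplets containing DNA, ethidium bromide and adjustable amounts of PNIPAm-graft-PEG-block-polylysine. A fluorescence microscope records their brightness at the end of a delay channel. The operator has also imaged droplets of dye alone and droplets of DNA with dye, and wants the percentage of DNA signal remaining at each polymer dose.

Droplet brightness S is approximately background plus DNA-associated emission. Without polymer, the background is the dye reading B, so a DNA reference reading D contributes D − B.

This copolymer can quench a fraction q of the background, tentatively about 0.25, leaving P = (1 − q)B. The DNA therefore contributes S − P, and relative accessibility is 100 × (S − P)/(D − B).

When S equals B, subtracting B gives zero, although a DNA signal of qB remains. Hence, measure P in otherwise identical DNA-free droplets at every polymer dose before calculating percentages.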